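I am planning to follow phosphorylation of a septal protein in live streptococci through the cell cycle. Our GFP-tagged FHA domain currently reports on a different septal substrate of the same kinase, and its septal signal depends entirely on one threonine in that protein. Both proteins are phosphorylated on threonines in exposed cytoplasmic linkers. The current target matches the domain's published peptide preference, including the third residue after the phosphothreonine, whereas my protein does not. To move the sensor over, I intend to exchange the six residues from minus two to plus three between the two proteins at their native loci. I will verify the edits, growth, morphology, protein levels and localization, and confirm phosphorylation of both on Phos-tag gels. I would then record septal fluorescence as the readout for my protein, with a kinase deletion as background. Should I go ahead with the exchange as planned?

Your evidence shows that one threonine is necessary for recruitment, but does it show that its neighbours are why the sensor chooses that protein? The published preference describes peptides. The whole protein might offer a second binding surface, or simply supply most of the accessible phosphothreonine at the septum. Neither advantage need travel with six residues. The old target could keep the sensor while every check passed, including the kinase deletion, which removes both phosphates.

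How well motifs transfer is known only from limited experimental evidence, which shows that a swap can leave the old signal weakened and create no new one. I would therefore not build the time course on this exchange.

Find out first what holds the sensor. Model it with each full phosphorylated protein and mutate contacts peculiar to the current target, and test whether domains with other peptide preferences also follow that target, which would point to phosphosite availability. Then try transferring any confirmed surface along with the motif, or using another domain, in a strain lacking the old phosphosite. Neither is assured, so record only once an alanine at your protein's threonine abolishes the septal signal.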